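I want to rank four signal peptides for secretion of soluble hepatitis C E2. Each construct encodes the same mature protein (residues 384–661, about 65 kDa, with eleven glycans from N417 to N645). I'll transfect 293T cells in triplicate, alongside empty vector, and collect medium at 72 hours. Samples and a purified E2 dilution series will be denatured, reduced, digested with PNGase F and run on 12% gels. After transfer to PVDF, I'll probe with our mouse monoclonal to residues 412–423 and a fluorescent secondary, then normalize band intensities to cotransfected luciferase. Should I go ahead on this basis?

All four constructs should yield the same mature protein, so a single antibody ought to compare them fairly. Small differences in signal cleavage near residue 384 would leave 412–423 intact. Removing the glycans should collapse the smear to a band near 31 kDa, which suits a 12% gel, and denaturation is unlikely to harm a short linear epitope. Luciferase accounts reasonably for transfection differences, while the dilution series will show whether I am in the linear range.

The digestion does alter my epitope, though. PNGase F converts each glycosylated asparagine to aspartate, and both N417 and N423 lie within 412–423. I would be probing a twelve-residue sequence carrying up to two new negative charges. Even if our monoclonal binds both native E2 and an unmodified peptide, it may not bind that product. It could tolerate the changes if its main contacts are residues such as L413, N415 and W420, so I can't predict failure, but I have no grounds yet to exclude it.

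Complete loss of binding would be obvious from the blank standards, although only after I had spent the samples. Partial loss could be more misleading. Molecules that were never glycosylated at those sites would keep their asparagines and might dominate the signal. If the signal peptides affect glycan occupancy, my ranking could then partly reflect underglycosylation, which the purified standard would not correct.

Before transfecting, I'll run a short dilution series of purified E2, digested and mock-digested, on one blot with this antibody, and compare the integrated signals. If the digested protein shifts fully and keeps comparable signal, I'll go ahead as written. If the signal drops substantially, I'll omit PNGase F and quantify the whole glycosylated band around 65 kDa against undigested standards.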